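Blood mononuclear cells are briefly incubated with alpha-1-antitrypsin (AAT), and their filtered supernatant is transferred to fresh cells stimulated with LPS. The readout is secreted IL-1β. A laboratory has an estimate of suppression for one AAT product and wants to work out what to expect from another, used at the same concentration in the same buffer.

These data arise through small molecules, because the filter holds back AAT itself. Filtrate activity tracks the free thiol on AAT's only cysteine, Cys232, which is often capped by a disulfide. Purification with a reducing step, as for Zemaira, is expected to uncap it. Buffer exchange is not.

With one cysteine per molecule, the thiol supplied equals protein molarity times the free fraction, f. At 4 mg/ml, that is about 77 µM × f. Matching concentration fixes only the first factor, so you must measure the second:

f = (sample thiol molarity − blank thiol molarity) / protein molarity.

When f is high, expect IL-1β to fall by roughly a quarter to a little over half. When it is low, as in Prolastin, expect approximately nothing. ATP-triggered release cannot supply the estimate, since oxidized AAT is the active form there. The procedure follows from this.

1. Check the manufacturing process, and determine f fluorimetrically for every lot after buffer exchange. No cutoff is validated, so include a known active lot.
2. To assign a difference to Cys232, alkylate with iodoacetamide, digest with trypsin and compare the peptides by mass spectrometry. Omit prior reduction, which would erase the difference.
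3. Treat cells with 4 mg/ml AAT for 30 minutes without serum, which brings its own AAT and antioxidants. Filter at 3 kDa and assay thiols immediately.
4. Give fresh cells the filtrate and 1 µg/ml LPS for six hours, comparing products within donors. Untreated-cell, oxidized-AAT and cell-free AAT filtrates should all be inactive.
5. Measure secreted IL-1β, and size the cohort from a pilot of the intended lot. If it is inactive, obtain thiol-rich material and retain the first lot as a comparator.

This reasoning rests on few donors, and the mediator is unknown. Test causality by selectively blocking the thiol.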